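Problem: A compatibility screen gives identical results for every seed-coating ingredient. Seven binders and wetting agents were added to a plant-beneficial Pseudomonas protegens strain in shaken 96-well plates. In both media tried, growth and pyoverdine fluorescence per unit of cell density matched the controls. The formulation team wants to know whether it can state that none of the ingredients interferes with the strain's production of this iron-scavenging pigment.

So far, the statement holds only for microplate cultures. Shaking does not guarantee enough oxygen in a well, and controls whose production is already restricted can mask an inhibitor. Switching medium leaves the vessel untested. The evidence for such masking is limited and comes from P. aeruginosa, so find out directly whether it affects your strain.

1. Move the cultures into well-aerated flasks. This is the step that matters most. Put 5 mL of one screening medium in each 50 mL Erlenmeyer and shake at about 180 rpm.
2. Carry all seven ingredients forward, since the screen cannot predict which might respond. Use the highest screened level of each that leaves growth normal.
3. Grow plates in parallel with identical inoculum, medium, solvent, and temperature. Provide separate solvent controls and at least three biological replicates for each format.
4. Follow growth curves and harvest both formats at a comparable phase.
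5. Measure supernatant fluorescence or absorbance at 405 nm. Subtract cell-free blanks containing each ingredient, because cloudy binders scatter light, and divide by culture density.
6. Work out R = normalized treated signal / normalized control signal within each format, with a confidence interval. The percentage lost is 100 × (1 − R).
7. Compare R across formats, then compare the controls themselves. Weaker production in plate controls points to a limiting format.

Where the intervals rule out a meaningful change in both vessels, record no substantial effect and list the conditions. Where the vessels disagree, give the team both results and run a concentration series in the one that responded.

Do not assign a discrepancy to oxygen without further work, because mixing, ingredient dispersal, and sorption to plastic could also explain it. To investigate, vary the fill volume in identical flasks and measure dissolved oxygen if possible.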